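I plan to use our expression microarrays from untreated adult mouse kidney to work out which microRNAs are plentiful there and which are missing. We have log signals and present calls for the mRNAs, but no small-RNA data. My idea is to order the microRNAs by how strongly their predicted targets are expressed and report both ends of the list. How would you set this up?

Take candidates only from the end where targets are lowered. On mouse tissue arrays, heart excepted, lowered targets mark microRNAs that are more abundant on average. The other end won't tell you what is missing, because in those tissues microRNAs with raised targets are not detectably scarcer than those with unshifted targets.

Using TargetScan conserved predictions and genes called present, compare each seed family's targets with all expressed predicted targets by a one-sided Wilcoxon rank sum test for lowering. Some scarce microRNAs will slip through, so measure the candidates you care about by RT-PCR.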